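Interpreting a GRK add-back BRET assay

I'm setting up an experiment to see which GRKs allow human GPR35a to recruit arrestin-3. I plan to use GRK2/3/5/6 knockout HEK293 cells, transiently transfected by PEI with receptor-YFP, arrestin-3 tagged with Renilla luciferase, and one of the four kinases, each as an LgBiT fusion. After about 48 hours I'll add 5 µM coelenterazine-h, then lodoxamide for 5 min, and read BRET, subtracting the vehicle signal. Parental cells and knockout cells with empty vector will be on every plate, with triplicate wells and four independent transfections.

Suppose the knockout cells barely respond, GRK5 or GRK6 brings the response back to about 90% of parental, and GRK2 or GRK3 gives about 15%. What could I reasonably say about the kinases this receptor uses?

I start with what the controls establish. Loss of the response in knockout cells, followed by restoration with a single kinase, shows that recruitment depends on GRKs and that either GRK5 or GRK6 can supply the activity. The weak GRK2 and GRK3 results need more thought, because a poorly expressed or impaired fusion would look the same.

Could the constructs explain that gap? Both GRK2 and GRK3 would have to be badly compromised while both other kinases worked. These kinases generally tolerate terminal tags, and transient transfection usually supplies well above the endogenous amount, so a modest expression difference is unlikely to turn full rescue into 15%. I would confirm comparable expression through the LgBiT tag and show that the same constructs rescue a known GRK2/3 client, such as the mu opioid receptor, but I expect them to pass.

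I also wonder whether overexpressed GRK5 or GRK6 could raise basal recruitment or exaggerate their normal contribution. Higher basal BRET would tend to shrink the vehicle-subtracted response, so it would not create this preference. Overexpression does mean that 90% rescue cannot be read as either kinase's share of the parental response. LgBiT itself gives negligible light without its complementing peptide, so it should not distort the Renilla signal.

I would conclude that lodoxamide-stimulated arrestin-3 recruitment to human GPR35a in HEK293 cells is GRK dependent and mediated predominantly by GRK5 and GRK6, either of which is sufficient for nearly full recruitment when re-expressed. GRK2 and GRK3 support it only weakly under these conditions. I would keep that claim to this agonist, cell background and five-minute readout. Separating the contributions of endogenous GRK5 and GRK6 would take individual and paired knockouts.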